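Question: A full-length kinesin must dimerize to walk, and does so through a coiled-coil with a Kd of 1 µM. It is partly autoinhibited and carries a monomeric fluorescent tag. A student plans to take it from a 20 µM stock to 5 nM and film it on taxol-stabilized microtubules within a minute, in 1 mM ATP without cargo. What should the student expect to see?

Model answer: Observation follows closely on a large change in concentration. In such cases a binding reaction may still be catching up, and its equilibrium constant cannot reveal how far it has got.

The kinesin starts at about 85% dimer and is heading for 1%. After a minute it could lie anywhere between, so "no runs" is an unsafe prediction that might stop a useful experiment being tried.

Full-length myosin X, handled this way, provides enough active native dimers for tracking despite autoinhibition, probably through slow dissociation. For the kinesin, runs are plausible but must be checked. The student should have the microtubules mounted first, load the instant the dilution is mixed, and follow run frequency in unbleached fields. A second portion should stand diluted before loading. Fewer runs from that portion would support survival of stock dimers, and call for a fresh dilution every time.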